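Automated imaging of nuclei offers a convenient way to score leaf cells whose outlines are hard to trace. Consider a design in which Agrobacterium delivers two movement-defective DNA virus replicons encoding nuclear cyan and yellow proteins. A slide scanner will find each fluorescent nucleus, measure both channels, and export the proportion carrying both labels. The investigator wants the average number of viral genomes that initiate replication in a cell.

That proportion sets only a lower bound. Whenever founders arrive independently, unequal colour shares reduce double labelling and imitate a tighter bottleneck. Green and red replicons linked on one plasmid can be very unequal, for reasons still unknown, and balance cannot be presumed for other pairs, linked or separate.

Export cyan-only (C), yellow-only (Y) and dual-labelled (D) counts. Under a Poisson model, a workable estimate of the cyan mean is ln(1 + D/Y), and of the yellow mean, ln(1 + D/C). Add them to obtain founder number, and report each colour's share of that sum.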